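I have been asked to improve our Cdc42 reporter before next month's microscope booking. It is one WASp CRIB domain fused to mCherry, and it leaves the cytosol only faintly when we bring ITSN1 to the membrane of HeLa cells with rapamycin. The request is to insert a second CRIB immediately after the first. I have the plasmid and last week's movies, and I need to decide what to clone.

The extra avidity could cost me my baseline. Adjacent WASp CRIBs put a sensor on the plasma membrane before stimulation, probably leaving less to move, and a weak promoter won't rescue it. I will instead make CRIB–mCherry–CRIB and a single CRIB on dimericTomato. Both partly prevent that resting localization and relocate better than one domain alone. The warning rests on qualitative evidence from one construct, so I will image my own candidates beside free fluorescent protein before adding rapamycin, and drop any with a strong rim.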